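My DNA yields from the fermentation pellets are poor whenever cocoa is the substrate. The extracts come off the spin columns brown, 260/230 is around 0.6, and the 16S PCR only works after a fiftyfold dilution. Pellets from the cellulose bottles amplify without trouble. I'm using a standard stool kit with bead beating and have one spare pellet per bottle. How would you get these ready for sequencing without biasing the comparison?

I would clean up the existing extracts and save the spare pellets for now. Cocoa polyphenols and other brown pigments are almost certainly coming through with the DNA and inhibiting the PCR.

Try a PVPP spin column or Zymo's OneStep PCR Inhibitor Removal kit on part of two extracts, followed by magnetic bead cleanup if color remains. Add BSA to the PCR at about 0.4 µg/µL. Quantify by fluorescence, since the pigments distort absorbance, and run 16S qPCR on neat and tenfold diluted DNA. A gap near 3.3 cycles means the inhibition is gone.

Apply whatever works to every sample, including cellulose, an extraction blank and a mock community. Use the same amplifiable template input and cycle number throughout. Your fiftyfold dilution is also usable if qPCR shows ample copies, well above the blank.

If yields remain too low, polyphenols probably trapped DNA during lysis, which cleanup cannot reverse. Re-extract all the spares, cellulose included, with PowerFecal Pro or a CTAB buffer containing 2% PVP, keeping bead beating identical. Avoid spinning out the cocoa solids first, because you would discard attached bacteria.

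Before committing those spares, practice on a surplus culture split into halves, with cocoa added to one just before extraction. Matching 16S profiles are good evidence that cocoa is not skewing your method.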